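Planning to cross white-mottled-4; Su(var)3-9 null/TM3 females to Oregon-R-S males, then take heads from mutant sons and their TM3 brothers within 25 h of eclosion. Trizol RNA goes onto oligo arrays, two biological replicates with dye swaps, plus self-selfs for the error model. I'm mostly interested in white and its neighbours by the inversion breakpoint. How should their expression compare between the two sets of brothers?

Let's draw the sons first. With mothers homozygous for the inversion, every son gets a white-mottled-4 X and an Oregon-R-S Y. Half get the Su(var)3-9 null and half get TM3, each opposite a wild-type third chromosome. So we are comparing one functional copy with two. Because loss of Su(var)3-9 is a strong dominant suppressor of variegation, that is enough to relieve silencing.

Could the paternal strain determine our result? Y chromosomes and autosomal modifiers do affect variegation, but both sets of brothers draw them from the same fathers, and they share the maternal contribution too. To erase the contrast, that background would have to suppress silencing almost completely in the TM3 sons, or overpower a strong suppressor in the mutants. Neither is likely with an ordinary wild-type stock, and eye colour will show us directly. Another strain might change the size of the difference, but is unlikely to change its direction.

The brothers also differ by the whole balancer chromosome. That can produce scattered expression differences, so we shouldn't credit every genome-wide hit to Su(var)3-9. It is much less likely to rival the suppressor's effect at white.

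Now we ask what whole heads let us see. White is expressed largely in the eye, where its silencing is extensive, so its recovery should be clear. Its neighbours need not be equally sensitive to heterochromatin, and silencing in a minority of their expressing cells would barely move the average. Genes scarcely expressed in heads will tell us little.

We should expect clearly more white RNA in the mutant sons, plausibly severalfold as a rough estimate, matching nearly red eyes against their brothers' mottled ones. Neighbouring genes should show much smaller increases or no detectable change, with most probably falling within the array noise. A strong response at white amid largely unchanged neighbours would be a coherent result.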